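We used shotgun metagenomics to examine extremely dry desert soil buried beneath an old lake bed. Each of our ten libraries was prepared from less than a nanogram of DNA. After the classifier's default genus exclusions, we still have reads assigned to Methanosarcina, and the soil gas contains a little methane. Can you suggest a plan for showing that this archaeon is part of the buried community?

Make shotgun libraries from field, extraction, and library preparation blanks, and sequence them alongside the soils even if their DNA is unmeasurable. Classify everything against a database that includes archaea. Before excluding anything, map soil and blank reads to the same Methanosarcina references and compare counts, prevalence, and variants. Claim probable residence only for sequences found repeatedly in soil and absent from blanks.

Shotgun sequencing still depends on extraction, where methanogen DNA can intrude. Standard contaminant lists, being drawn largely from bacterial data, leave it untouched, and methane in the soil cannot identify its source.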